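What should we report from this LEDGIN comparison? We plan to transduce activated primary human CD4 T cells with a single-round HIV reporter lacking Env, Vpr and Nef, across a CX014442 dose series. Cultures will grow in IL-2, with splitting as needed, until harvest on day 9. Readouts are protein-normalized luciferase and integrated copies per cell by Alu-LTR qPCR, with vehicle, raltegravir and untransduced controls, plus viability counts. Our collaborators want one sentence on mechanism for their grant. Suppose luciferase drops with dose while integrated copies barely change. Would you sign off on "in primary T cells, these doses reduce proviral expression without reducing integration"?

Is the proposed mechanism plausible? Yes. LEDGINs can redirect integration toward sites that express poorly. But they also inhibit integration, so I want to know why the copy number would stay flat.

Could unintegrated DNA fill the gap? Nine days of division should dilute it, and raltegravir shows the remaining background. Could retargeting distort the Alu assay? Moving away from Alu-rich genes should make treated proviruses harder to detect. That would exaggerate a drop rather than hide one. General drug toxicity should show in the viability counts. Effects on particle maturation do not matter in a single round.

Do copies on day 9 equal the integrations originally made? Only if infected cells persist equally in every arm. Removing Env, Vpr and Nef reduces toxicity, but such reporters usually retain Tat and often Gag-Pol and Vif. Strongly expressing primary T cells may still die or divide more slowly. With IL-2 and repeated splitting, even a modest disadvantage compounds.

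Which arm would lose most? The vehicle arm would, because it expresses most. It could start with more proviruses and lose many of them. Treated cultures could start with fewer, quieter proviruses and keep them. The counts would converge even though the drug had reduced integration. Bulk viability could look normal, since uninfected cells replace the lost ones.

So I would not sign off on that sentence. I am not sure this selection will be large, but it is a credible risk that the single harvest cannot exclude. I would add an integrated copy measurement at about 48 to 72 hours, with the same raltegravir control. Flat counts then would support the stronger claim.

Until then, I would write: "In primary CD4 T cells, CX014442 dose-dependently lowered reporter expression per integrated copy detected on day 9, consistent with a less active surviving proviral population."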